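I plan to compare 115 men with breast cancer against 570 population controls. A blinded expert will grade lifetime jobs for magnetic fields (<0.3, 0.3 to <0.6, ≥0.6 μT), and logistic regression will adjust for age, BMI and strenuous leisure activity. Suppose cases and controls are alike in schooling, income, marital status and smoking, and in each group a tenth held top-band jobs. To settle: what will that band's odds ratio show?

With a tenth of each group in the top band, the exposure odds are about one to nine in both, giving a crude odds ratio of 1 against everyone else. Against the lowest band alone, the same holds provided the middle band is also similarly represented, and nothing given suggests otherwise.

If that answer were wrong despite blinding and adjustment, one candidate would be socioeconomic status, which shapes occupation, might influence breast cancer risk and is absent from the model. To conceal even a 1.5-fold effect, it would need strong links to both exposure and disease. Yet cases and controls are alike in schooling and income, its main measures, as well as in marital status and smoking. Little room remains for such a distortion, and adding these variables should barely move the estimate.

The step that blinding cannot protect is the translation of job histories into field strengths. Men with the same job can have different exposures, and errors shared by cases and controls would tend to dilute a real top-band effect. Some such error is likely, but it limits what a null result means without changing the number expected from these grades. Precision sets a further limit, since only about 11 or 12 cases and 57 controls are in the top band. Those counts give a standard error of roughly 0.34 on the log odds ratio, or slightly more once the middle band is separated out.

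The top band's odds ratio should therefore be close to 1.0 and non-significant, with a rough 95% confidence interval of 0.5 to 2. Adjustment for age, BMI and activity may shift it modestly, and omitting socioeconomic status should not materially affect it. The result would show no evidence of an association, while leaving a modest increase in risk possible.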